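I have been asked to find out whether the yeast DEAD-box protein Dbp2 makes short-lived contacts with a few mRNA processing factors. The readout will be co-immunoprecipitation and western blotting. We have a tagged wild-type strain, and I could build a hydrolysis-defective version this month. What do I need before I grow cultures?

Our existing strain will do. Motif II E→Q tempts me because it traps Vasa with Siwi, but it lowers DDX43's recovery of Ago3 despite clamping RNA with ATP. An RNA-binding test therefore wouldn't validate my mutant.

I'll first lyse wild type with 1 mM EDTA, omitting magnesium and ATP. That helps both those complexes in a silkworm line and might help in yeast. Nucleotide recruits some partners and dislodges others, so I'll also run magnesium with and without ATP, each with an IgG control. For each factor, I'll keep whichever buffer gives most signal above background per recovered Dbp2.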